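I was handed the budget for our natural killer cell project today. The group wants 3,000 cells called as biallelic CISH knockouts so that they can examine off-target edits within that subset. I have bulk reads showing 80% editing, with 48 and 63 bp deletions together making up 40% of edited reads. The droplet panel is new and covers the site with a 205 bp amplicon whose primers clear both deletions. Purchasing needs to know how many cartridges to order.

My order depends on how many knockouts the assay will recognize. I could start from 80%, but deletions over about 40 bp can go missing from short droplet amplicons even though the primers still match. These two leave products of 157 and 142 bp, both under the roughly 170 bp mark where I should get suspicious.

For now I will count on the small indels only. With edited fraction E and long-deletion share L, that is E × (1 − L) = 0.80 × 0.60 = 48% of alleles. Biallelic calls could suffer more, because each needs both edits to be seen.

So I will buy for a pilot first, run bulk on the same culture, and compare the indel-length histograms. The basis for this discount is slim, and I will abandon it if both deletions come through.

The pilot also supplies the biallelic fraction and genotyping rate, and I will divide 3,000 by their product. If they were 0.25 and 0.80, I would need 15,000 recovered cells. Dividing that by our usual yield per cartridge would give the order.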